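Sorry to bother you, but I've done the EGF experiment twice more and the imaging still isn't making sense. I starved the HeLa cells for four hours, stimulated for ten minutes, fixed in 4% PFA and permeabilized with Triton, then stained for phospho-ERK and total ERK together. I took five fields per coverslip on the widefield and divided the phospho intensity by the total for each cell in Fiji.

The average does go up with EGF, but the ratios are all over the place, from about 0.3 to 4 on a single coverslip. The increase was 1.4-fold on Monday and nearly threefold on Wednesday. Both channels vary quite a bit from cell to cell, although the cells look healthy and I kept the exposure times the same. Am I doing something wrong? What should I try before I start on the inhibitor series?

My best bet is uncorrected background and uneven illumination, which destabilize ratios, though cells also differ in their EGF response.

- Reanalyze your existing images first. Subtract background and flat-field each channel, use identical cell outlines, and exclude saturated cells.
- Plot phospho-ERK alone. If that is steadier, total ERK is adding noise, so stain it separately to check for antibody competition. If whole-cell total ERK drops with EGF even when stained alone, that antibody may be missing the phosphorylated form in fixed cells, so skip the ratio or try another clone.
- If the days still disagree, standardize confluence, use fresh EGF aliquots and time fixation exactly. After PFA, try methanol for 10 minutes at −20 °C, which often improves staining.

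Before the series, run starved, EGF (50 ng/mL) and EGF plus U0126 (10 µM, 30 minute pretreatment) coverslips, comparing medians of at least 100 cells. U0126 defines your baseline. If imaging stays erratic, use a western.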